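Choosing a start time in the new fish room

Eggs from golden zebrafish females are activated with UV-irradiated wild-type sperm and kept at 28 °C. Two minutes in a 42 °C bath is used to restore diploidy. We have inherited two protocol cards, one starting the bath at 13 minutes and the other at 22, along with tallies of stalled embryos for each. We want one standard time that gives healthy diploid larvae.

Aim the heat at the gap between pronuclear fusion and first prophase, normally about 18 minutes after fertilization. Both cards double genomes but hit more vulnerable stages, and stall tallies cannot reveal that damage.

1. Find the gap by staining DNA, α-tubulin and γ-tubulin in untreated embryos fixed every two minutes from minute 10 to 30. Rooms can differ slightly.
2. Split several synchronously fertilized clutches among 13, 16, 18, 20, 22 and 24 minutes. The window lasts only about two minutes, so comparing the cards alone would miss it.
3. Use mesh-bottomed tubes, which make temperature changes abrupt.
4. Collect regular embryos lagging one division at 35–45 and 50–60 minutes. Both stall types can develop well.
5. Judge each time by day-one morphology and swim bladders at days five to seven, because injury emerges late.
6. Report healthy larvae per selected embryo and per treated egg. Support for 18 minutes is limited, and a gain per egg is not established.
7. Confirm 50 chromosomes and golden pigmentation to exclude haploids and paternal contribution.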